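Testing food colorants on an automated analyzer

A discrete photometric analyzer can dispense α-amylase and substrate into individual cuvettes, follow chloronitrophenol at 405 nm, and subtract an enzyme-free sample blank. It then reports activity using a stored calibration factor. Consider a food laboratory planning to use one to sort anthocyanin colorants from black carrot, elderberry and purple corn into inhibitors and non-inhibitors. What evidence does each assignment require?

A colorant that leaves the reported activity unchanged, or increases it, needs a measurement that does not use light. Black carrot extract gives such optical results at 12.5–50 µM despite sample blanks, yet inhibits by calorimetry at 100 µM. Other sources have to be judged individually. Purified blackcurrant anthocyanins, for example, show inhibition by absorbance, and a negative result for elderberry or corn could be genuine.

Begin by verifying the anthocyanin concentration of each colorant. Equilibrate it for one hour at assay pH, and program a final concentration no higher than 50 µM, since anthocyanins absorb at the measuring wavelength. These precautions alone do not make a negative result dependable.

Next, examine the calibration locally, because laboratories obtain differing results with such materials. Measure chloronitrophenol from 0 to 35 µM in buffer and in each colorant at its working concentration, with pH matched. If the slopes differ, a reasonable first attempt is to replace the stored factor:

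rate = blank-corrected absorbance change per minute ÷ calibration slope in the colorant.

This adjustment is not assured of recovering the true rate, and neither equal nor unequal slopes excuse a sample from the next stage.

That stage, single-injection isothermal titration calorimetry, carries the most weight. Fill the cell with about 1 mM substrate at 37 °C, in separate runs with and without 100 µM anthocyanin. Deliver enzyme in one injection to about 5 nM and record until the signal returns to baseline. Thermal power tracks reaction rate, so an inhibited reaction starts at lower power and lasts longer.

Finally, run cyanidin-3-glucoside at the same dose and pH, with the same enzyme and substrate. This orders the colorants at one concentration, without yielding inhibition constants. Acyl content is no substitute for that comparison.

The laboratory should list a colorant as non-inhibitory at the tested doses only when the calorimeter agrees with the analyzer.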